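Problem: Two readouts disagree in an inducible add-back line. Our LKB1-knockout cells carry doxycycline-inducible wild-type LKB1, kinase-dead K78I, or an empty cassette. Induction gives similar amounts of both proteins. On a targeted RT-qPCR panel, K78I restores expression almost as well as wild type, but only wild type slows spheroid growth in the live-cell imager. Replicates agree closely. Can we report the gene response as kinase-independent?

Likely cause: K78I reportedly retains about 10% of normal activity, although this varies with substrate and expression. That can be enough to restore transcription while leaving growth unchecked, so the spheroids do not prove that the enzyme is inactive.

Remedy: Add an inducible line carrying D194A, which is inactive because it lacks the magnesium-binding aspartate. Adjust doxycycline until protein levels match. Blot all lines for phospho-SIK or phospho-AMPK, and dilute wild-type lysate into knockout lysate to confirm that you can detect less than 10% of the normal signal.

For each gene that wild type clearly changes, calculate (mutant − empty)/(wild type − empty) from ΔCt values, which are already logarithmic. Score growth separately. These fractions describe rescue and cannot be read as enzyme activity, because responses saturate.

If K78I restores the panel and D194A does not, a little activity probably suffices, provided D194A localizes and binds its partners normally. Rescue by both supports kinase independence. Until then, report K78I as hypomorphic and the split as consistent with different activity thresholds.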